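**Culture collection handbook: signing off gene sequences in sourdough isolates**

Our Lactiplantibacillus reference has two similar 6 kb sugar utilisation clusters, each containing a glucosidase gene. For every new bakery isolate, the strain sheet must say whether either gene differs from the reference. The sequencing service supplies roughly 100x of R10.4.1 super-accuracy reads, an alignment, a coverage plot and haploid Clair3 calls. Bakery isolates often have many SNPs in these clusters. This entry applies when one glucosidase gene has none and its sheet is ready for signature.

The customary check is to see a flat coverage plot, find no calls and write "identical." Both observations can also hold for an altered gene. When long copies are thick with variants, they can exchange reads during alignment. Coverage stays flat while the true bases lose so much support that Clair3 passes over them. Complete these steps before signing, giving most care to step 5.

1. **Define the duplicated intervals.** Self-align the reference using `nucmer --maxmatch --nosimplify` and list hits with `show-coords -rTH -I 60`. Delete trivial self hits and merge overlaps. This shows where unique sequence begins.
2. **Measure variant density.** Use 100 bp windows and flag repeats above the genome's background. Include pileup differences that were never called, because missed variants make a region seem quieter. Do not mask every repeat, as most are called correctly.
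3. **Review base counts in all copies.** Reference support should be nearly unanimous. Splits far above single-copy noise suggest foreign reads, especially if they include the other cluster's base. A good call nearby does not clear a site.
4. **Run Medaka with the matching basecaller model.** It may restore the missing calls, whereas most alternatives tend to fail along with Clair3. This benefit is sparsely documented, so confirm it in step 5.
5. **Reconstruct each cluster separately.** Use reads extending well into unique flanks, on both sides where possible, or a spanning de novo assembly. The flanks establish which cluster a read came from. Record the actual number of such reads, because library length statistics cannot supply it. Confirm that the splits are gone, then compare each consensus with the reference. If they persist, investigate copy number and culture purity.
6. **Sign only for what was shown.** "Identical" requires support specific to that copy. Where it is lacking, enter "no variants called; sequence unresolved in a variant-dense repeat," so that later users know the question is open.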